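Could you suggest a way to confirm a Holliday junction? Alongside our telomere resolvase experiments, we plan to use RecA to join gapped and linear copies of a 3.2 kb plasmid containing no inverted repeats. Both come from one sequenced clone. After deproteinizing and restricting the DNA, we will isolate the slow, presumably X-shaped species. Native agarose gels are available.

Stray cutting at mismatches is the usual concern with junction nucleases, but partners from one clone won't form mismatches. What matters more is whether a recombination intermediate fits the standard cleavage model, since unusual substrates can leave unexpected pieces. T7 endonuclease I, for example, splits hyperactive TelA junctions chiefly into single arms, possibly because they form at inverted repeats, and altering just the centre doesn't reliably stop it.

Your DNA has no such repeat anywhere, so the crossover is an ordinary one and the two-strand prediction stands. Digest briefly with T7 endonuclease I and run it next to untreated material. Look for the slow species to give way to linear products, each two arms long.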